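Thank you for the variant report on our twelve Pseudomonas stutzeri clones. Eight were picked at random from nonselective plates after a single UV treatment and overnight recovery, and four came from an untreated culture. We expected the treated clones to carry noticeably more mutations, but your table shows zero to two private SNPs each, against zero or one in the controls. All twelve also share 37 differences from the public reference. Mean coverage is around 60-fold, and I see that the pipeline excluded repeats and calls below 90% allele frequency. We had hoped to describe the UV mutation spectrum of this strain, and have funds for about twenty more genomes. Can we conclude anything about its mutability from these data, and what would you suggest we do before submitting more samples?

These data suggest that this treatment left few mutations per survivor, but they cannot show that the strain is poorly mutable or define a spectrum. The groups are too small and overlapping to distinguish. Even a hundredfold rise over a typical spontaneous rate can leave less than one mutation per genome. The 37 shared differences almost certainly predate treatment and should be excluded.

Coverage is ample, and the 90% filter suits colonies isolated after overnight recovery. It is still worth recalling variants at 20% and inspecting indels and adjacent substitutions, which pipelines can miss.

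I would hold the twenty genomes, which might yield only about twenty mutations. First measure survival and rifampicin-resistant frequency across a dose series, such as 0, 2, 5, 10, 20 and 100 J/m², in at least five independent cultures, keeping them dark after exposure. Some pseudomonads respond well at low doses and barely at all at high ones, probably because heavy killing removes the mutants. That may or may not apply to your strain, so choose the dose with the strongest measured induction, ideally at least tenfold.

Then take independent lines through about ten cycles of UV and single-colony isolation, freezing each round. Sequence three first to check the yield, then spend the remainder on the ancestor, about thirteen more treated lines and three untreated lines, aiming for at least 100 mutations.

If induction is weak across the series or time is short, Sanger sequence rpoB from 50 to 100 independent resistant mutants, with untreated controls. That gives a cheaper spectrum, though only at sites conferring resistance.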